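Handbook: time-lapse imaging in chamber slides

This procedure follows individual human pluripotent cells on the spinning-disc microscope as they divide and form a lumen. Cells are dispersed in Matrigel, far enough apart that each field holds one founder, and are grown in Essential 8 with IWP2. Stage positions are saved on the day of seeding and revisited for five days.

1. Include 1% serum albumin and 10 µM Y-27632 in both suspension and overlay. E8 is albumin-free, so with the inhibitor alone many of your isolated founders will die. Using 10% CloneR instead of the pair gives similar protection.
2. Maintain 2 µM IWP2 to suppress mesodermal differentiation.
3. At 24 hours, feed without albumin or CloneR, which are routinely needed only for seeding. Retain Y-27632 initially.
4. Before booking a long run, compare founder survival against inhibitor-only chambers, because the benefit has not held in every laboratory.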